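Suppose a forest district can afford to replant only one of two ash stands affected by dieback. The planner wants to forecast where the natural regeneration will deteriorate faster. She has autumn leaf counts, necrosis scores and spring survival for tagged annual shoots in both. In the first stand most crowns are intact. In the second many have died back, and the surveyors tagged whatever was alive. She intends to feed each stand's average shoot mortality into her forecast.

A quick forecast could send the money to the wrong stand. Think about what is alive on a sapling with a dead crown. Often it is a vigorous collar sprout, and such shoots can escape most leaf necrosis and winter death despite their susceptible host.

Her average is (1 − f) times ordinary mortality plus f times sprout mortality, where f is the sprout fraction. With a quarter of the tags on sprouts that rarely die, her input is about a quarter too low, and every projected year inherits that error.

So before forecasting, she should split off shoots with more than 20 leaves. The supporting evidence is modest, so she should test that division by graphing necrosis and death against leaf count and origin within plots and years. She should then estimate ordinary shoot mortality for each crown class and weight those rates by each stand's actual mix of crowns. Finally, she should rerun the forecast with sprouts included to see whether the decision changes. She must not count one good winter for the sprouts as lasting recovery.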